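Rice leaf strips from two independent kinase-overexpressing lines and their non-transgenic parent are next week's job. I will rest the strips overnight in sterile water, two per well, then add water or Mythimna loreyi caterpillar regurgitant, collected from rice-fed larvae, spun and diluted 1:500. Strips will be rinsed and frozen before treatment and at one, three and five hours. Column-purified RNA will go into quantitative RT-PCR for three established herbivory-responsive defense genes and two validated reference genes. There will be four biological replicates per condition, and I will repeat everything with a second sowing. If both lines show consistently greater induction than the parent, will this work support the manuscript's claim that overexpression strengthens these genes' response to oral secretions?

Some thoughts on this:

Because your larvae ate rice, their regurgitant could carry rice nucleic acids, including the very defense transcripts you plan to measure. For that to matter, they would have to survive digestion, remain after spinning, and persist through a 500-fold dilution and a rinse in amounts rivaling the RNA of two leaf strips. That is very unlikely. The same preparation also goes onto every genotype, so carryover would not readily explain greater induction in both overexpressing lines.

Regurgitant also contains plant wall fragments, microbial products, salts and alkaline gut fluid. At 1:500, nonspecific salt and pH stress should be slight, while spinning and the short incubation limit the scope for bacterial overgrowth. The fragments and microbial products may well trigger defense genes, but they are part of what a feeding caterpillar deposits. Your claim concerns oral secretions as a whole, so it does not depend on which ingredient is active.

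Cutting and floating the strips creates wound and soaking responses, and an overexpressed kinase might amplify either. The overnight rest lets much of the wound response subside. More importantly, each genotype has water-treated strips at matching times, which share the handling and time of day. Induction relative to those strips therefore isolates the effect of adding regurgitant.

The construct itself could disrupt a gene at its insertion site or raise defense expression constitutively. Two independent lines are unlikely to share an insertion artifact, and your pretreatment and water samples distinguish a higher starting level from a stronger response. Two validated reference genes make a normalization artifact unlikely, while the second sowing guards against a peculiarity of one batch of plants.

Yes, consistently greater induction in both lines across both sowings would support the statement that overexpression strengthens these three genes' response to oral secretions. I am quite confident that the design matches that claim, and you can carry out the experiment as you have described it.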